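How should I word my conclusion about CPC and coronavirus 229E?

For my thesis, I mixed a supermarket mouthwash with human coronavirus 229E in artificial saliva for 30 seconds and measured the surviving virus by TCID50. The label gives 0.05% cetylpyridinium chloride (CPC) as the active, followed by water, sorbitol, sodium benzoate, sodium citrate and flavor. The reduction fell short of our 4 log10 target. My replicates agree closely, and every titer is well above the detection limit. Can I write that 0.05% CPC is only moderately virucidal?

Best answer: You can write that about the mouthwash, but CPC alone is probably more potent. Ingredients that kill nothing themselves can still suppress the active, and benzoate can weaken CPC enough to leave something like a hundred times more virus. Close replicates and a generous assay range cannot expose this, because every tube contained the same benzoate.

Here is how to get a figure for CPC.

1. Go through the whole label, looking first for aromatic or hydrophobic anions, which can associate with a cationic surfactant. Ask the maker for amounts and convert them with mM = 10,000 × percent (w/v) / molecular weight. Your CPC is about 1.5 mM, so even 0.1% sodium benzoate, about 7 mM, would outnumber it.

2. Run CPC alone beside the mouthwash, CPC plus benzoate, and CPC plus citrate. This is the step that matters most. Include the vehicle without CPC if you can, and match concentrations, pH, saliva load and contact time.

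3. End each exposure promptly with a size-exclusion spin column. Check virus recovery and leftover toxicity to your cells, since these set the measurable range for each mixture.

4. Calculate log10(control titer / treated titer), with controls that also went through a column. An additive that lowers this value by more than replicate variation is an antagonist. If you find no surviving virus either with or without the additive, dilute both treatments or shorten the exposure before clearing it.

5. See whether your rebuilt mixture behaves like the bottle. If it does not, look for another interaction or a different CPC content.

The benzoate evidence is limited to small laboratory experiments on one SARS-CoV-2 strain, so measure the effect for 229E and do not apply a correction factor. Until then, write: "This formulation missed the target. Because it contains benzoate, the result probably underestimates CPC alone."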